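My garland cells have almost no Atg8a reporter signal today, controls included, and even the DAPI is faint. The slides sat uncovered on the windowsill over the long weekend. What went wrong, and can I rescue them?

They have almost certainly photobleached. Several days of daylight will fade GFP, mCherry and DAPI alike, which explains why the controls went too. Warmth and drying mountant may have added to the damage. To confirm, image a slide that was stored in the dark using the same settings. If that is also dim, check the microscope before touching your samples.

The bleached fluorescence won't come back, but the protein is often still detectable with antibodies. If the tissue looks intact in transmitted light, try one slide first. Remove any sealant, soak the coverslip off in PBS and wash gently, watching under a dissecting scope because garland cells are easily lost. Block in PBS with 0.1% Triton and 5% serum, incubate with anti-GFP at about 1:500 overnight at 4°C, then add a secondary for two hours along with fresh DAPI at 1 µg/ml.

That can show you where the reporter is, but it won't recover a tandem flux measurement, since the antibody also detects GFP that was quenched in lysosomes. For anything quantitative, or if the cells have dried out, dissect fresh larvae. I'd set up the replacement cross today either way.

Keep the next slides sealed in a closed box at 4°C, and image them within a day or two.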